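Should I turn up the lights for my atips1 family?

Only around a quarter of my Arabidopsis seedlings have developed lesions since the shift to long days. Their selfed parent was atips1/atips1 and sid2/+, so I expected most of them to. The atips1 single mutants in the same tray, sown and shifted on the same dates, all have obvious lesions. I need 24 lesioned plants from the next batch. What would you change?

I would keep the lights as they are and sow more seed. Your controls show that induction works, and one quarter is the expected result when sid2 heterozygotes are protected. The allele is recessive in most uses, but it can suppress atips1 lesions dominantly, leaving only plants with two intact SID2 copies affected.

You can confirm this with the tray you have. Compare your counts with both 1:3 and 3:1, then run the SID2 genotyping PCR on lesioned and healthy seedlings. The lesioned ones should be +/+, while the healthy ones should split about two sid2/+ to one sid2/sid2. Many healthy +/+ plants would instead indicate escapes. Do run the check, as the effect is documented for just one pairing of alleles, and don't assume it would survive brighter light.

For the next batch, use p = 0.25 and increase the plant number N until Np − 2√(Np(1−p)) reaches 24. That takes 137 plants and gives about 97.5% confidence. Divide by your germination rate to get the seed number. Also, don't store seed from healthy plants as double mutant without genotyping them.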